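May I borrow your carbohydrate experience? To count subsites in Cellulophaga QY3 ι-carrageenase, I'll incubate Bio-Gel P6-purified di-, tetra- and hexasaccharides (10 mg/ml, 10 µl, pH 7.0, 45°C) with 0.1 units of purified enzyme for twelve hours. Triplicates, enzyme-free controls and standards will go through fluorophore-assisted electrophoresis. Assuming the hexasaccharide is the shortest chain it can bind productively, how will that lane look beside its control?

The enzyme cuts the β-1,4 bonds between disaccharide repeats, so a hexasaccharide can give one tetrasaccharide and one disaccharide. On your assumption, neither can be cut further.

Could a minimal substrate be cleaved so slowly that it looks untouched? You have 100 µg at roughly 1.5 kDa, or about 70 nmol. Taking the usual unit of one micromole per minute, 0.1 units could cut about 70 µmol of bonds in twelve hours, roughly a thousandfold excess. Even if the hexasaccharide reacts a hundred times more slowly than polymer and the enzyme loses some activity along the way, that is enough, particularly with substrate starting at several millimolar.

The control will therefore show a single hexasaccharide band. In the enzyme lane, that band will be faint or gone, replaced by two bands matching the tetrasaccharide and disaccharide standards. They should be of similar intensity, because they form in equal molar amounts and each has one reducing end to label.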